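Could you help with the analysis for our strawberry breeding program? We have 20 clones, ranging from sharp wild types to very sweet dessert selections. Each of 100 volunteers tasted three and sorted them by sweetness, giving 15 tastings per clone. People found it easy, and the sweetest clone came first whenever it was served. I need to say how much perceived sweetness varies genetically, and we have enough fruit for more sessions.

Book those sessions, because the present data will probably understate the variation. Your unbeaten clone has no finite score. Others near either extreme will have such huge variances that weighting effectively leaves only the middling clones.

1. Keep every clone, since removing the winner also reduces the spread.
2. Bring each up to about 30 tastings. If the genetic SD exceeds twice the residual SD, which is plausible here, you may need upwards of 100.
3. Estimate sweetness scores with a Thurstonian model, fixing residual variance at one. Derive quasi-variances q, chosen so that qi + qj matches each difference's variance as closely as possible.
4. Graph q against score. A gentle U is expected, but steeply rising ends mean trouble even if the software converges.
5. Estimate genetic variance from the scores by REML, using random clone effects and weights 1/q.
6. Rerun everything on simulated tastings, including true SDs larger than yours. The replication figures come from simulated crop trials and need checking for tasters.

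If the simulations still show a substantial shortfall, or a clone stays unbeaten, publish just the sweetness order.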